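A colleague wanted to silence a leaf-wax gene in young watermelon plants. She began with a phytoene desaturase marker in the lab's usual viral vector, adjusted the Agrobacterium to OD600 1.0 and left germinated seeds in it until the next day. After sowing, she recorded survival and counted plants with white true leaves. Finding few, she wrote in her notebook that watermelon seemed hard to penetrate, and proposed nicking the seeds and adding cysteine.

The proposal assumes that too few bacteria got in, when the suspension may have held too many. Lengthy seed exposure often silences best well below the density used on leaves, and overshooting can reduce success severalfold. She should resolve this before injuring seeds or adding antioxidants, since an unaided soak can be sufficient.

Her next run should cover OD600 0.2, 0.4, 0.6, 0.8 and 1.0 in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. In each mixture, the fraction that is stock equals the desired reading divided by the stock reading. Replicate lots should all soak for one day. The natural first choice is 0.4, which works in watermelon but has not been established as its optimum.

Every density needs an empty-vector partner, because bacterial overload can mimic the marker. She should keep recording survival and choose by usable silenced seedlings per seed soaked. When she moves to the wax gene, she will need RT-qPCR on the relevant leaves, as counting white plants cannot measure knockdown depth.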